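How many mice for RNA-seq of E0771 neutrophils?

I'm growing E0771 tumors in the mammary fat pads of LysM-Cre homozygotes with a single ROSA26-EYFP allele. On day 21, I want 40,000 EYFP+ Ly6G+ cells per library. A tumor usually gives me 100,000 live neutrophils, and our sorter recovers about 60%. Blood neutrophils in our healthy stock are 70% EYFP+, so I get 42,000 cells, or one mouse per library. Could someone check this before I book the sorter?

Budget for four mice per library. Your 70% describes healthy blood, and tumor labeling can be much lower even in homozygotes. Start with 0.2 for tumor neutrophils, or 0.5 for monocytes, macrophages and CD11b+ dendritic cells.

Yield is live target cells × labeled fraction × recovery, so 100,000 × 0.2 × 0.6 gives 12,000. Dividing 40,000 by that and rounding up gives four.

Those fractions have only one model and reporter behind them, and other labs' experience is mixed, so replace them with a day 21 pilot. Gate on CD11b and Ly6G first, then set the EYFP threshold using a tumor from a Cre-negative mouse. Take blood and lung too. Expect better labeling in lung neutrophils, and if alveolar macrophages are nearly all positive, your line works. Genomic PCR on sorted positive and negative cells will tell you whether the negatives are unrecombined or just dim.

If you want the transcriptome of all tumor neutrophils, drop the EYFP gate. You will collect more cells and avoid a possibly atypical subset.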